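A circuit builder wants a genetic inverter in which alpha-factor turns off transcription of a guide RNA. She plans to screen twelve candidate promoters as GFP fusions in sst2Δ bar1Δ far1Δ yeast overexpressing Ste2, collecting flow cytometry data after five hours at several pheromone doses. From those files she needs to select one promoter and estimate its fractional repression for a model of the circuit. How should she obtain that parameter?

The customary estimate is one minus the treated-to-untreated fluorescence ratio, but here it can hide repression entirely. Pheromone increases GFP per cell in this host up to about fourfold even from constitutive promoters.

Write background-subtracted fluorescence as F = k × P × B, where k is a constant, P is the promoter-specific contribution, and B is the general boost, equal to one without pheromone. The raw fold change is then R = r × B, with r = P(treated)/P(untreated). Supposing r were one half and B were three, R would be 1.5, and a useful repressed promoter would appear induced.

B most likely reflects larger, reshaped cells carrying more protein, with slower dilution and a cell-wide increase in expression as the less favoured alternatives. It requires Ste12 and grows with dose, so no single constant can remove it. It has to be measured.

1. Run the candidates, a matched constitutive reporter and reporter-free cells in triplicate at every dose. Record fluorescence and side scatter (SSC-A), and subtract each condition's autofluorescence.

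2. Take r = 1 for the constitutive reporter, so that its raw ratio estimates B. If that ratio stays at one, use r = R.

3. Otherwise, try N = F/SSC-A for each cell. Side scatter is a rough index of morphology, and to the extent that it scales with B, N(treated)/N(untreated) approximates r. Test this by seeing whether the control gives about one at each dose.

4. If it does not, try r ≈ R(candidate)/R(control). B cancels provided that it is similar for the two promoters, which this model assumes.

5. Calculate fractional repression as 1 − r, and list it alongside R.

Because the inverter's output is an RNA, the builder should measure reporter mRNA for the leading candidates. She should then build with the promoter that has the lowest r confirmed by a fall in transcript, and use its 1 − r as her starting parameter.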